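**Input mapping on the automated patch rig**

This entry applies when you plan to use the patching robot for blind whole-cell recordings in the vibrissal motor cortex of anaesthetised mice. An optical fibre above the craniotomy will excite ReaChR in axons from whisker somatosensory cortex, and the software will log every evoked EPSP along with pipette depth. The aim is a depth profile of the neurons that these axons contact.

Calibrate an onset cutoff against survival in TTX before letting the software mark any cell as connected. Simple EPSP detection also accepts late responses that vanish when spikes are blocked. Those are probably relayed by local neurons, although some could be weak direct inputs.

1. Set the fibre to deliver 2 ms pulses of 20 mW in a 400 µm spot at the brain surface. Some EPSPs in mouse motor cortex survive TTX in vivo under this illumination, and you can't assume the same of dimmer light.

2. Collect baseline responses and log the time from light onset to 10% of the peak. The cutoff must rest on pre-drug values, because later cells will receive no drugs.

3. In calibration cells, cover the craniotomy with 1 mM TTX, verify that injected current no longer evokes spikes, and repeat the flashes. Mark cells that keep an EPSP as connected, since silenced neighbours cannot relay it.

4. Retest several cells with 100 µM 4-AP added to the TTX, favouring those whose EPSP disappeared. Slices need 4-AP, and the finding that living cortex can do without it is less secure. A restored EPSP means that TTX alone misses direct inputs, so calibrate with both drugs in that case. Omit 4-AP if early responses persist without it and it restores none.

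5. Plot baseline latency for the two classes and place the cutoff between them. Do not enter the 5 ms used in anterior lateral motor cortex, because latencies in vibrissal motor cortex are shorter. If the classes overlap, timing cannot sort them and drug testing must continue.

6. Fix the power and fibre height, since the calibration belongs to that illumination. With the classes separated, run the remaining cells without drugs and build the depth profile from those below the cutoff, recording them as inferred connections.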